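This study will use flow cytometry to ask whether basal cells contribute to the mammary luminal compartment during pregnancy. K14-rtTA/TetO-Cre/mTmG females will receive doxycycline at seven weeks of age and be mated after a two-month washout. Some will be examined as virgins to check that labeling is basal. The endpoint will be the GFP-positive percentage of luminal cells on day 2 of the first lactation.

The endpoint will be tested against a measured background. Mice of this genotype carry small GFP-positive luminal clones at lactation even if they have never had doxycycline, so a test against zero could falsely indicate bipotency. Neither the virgin check nor the washout protects against this.

1. Several littermates with all three transgenes will be kept off doxycycline for life, mated, and collected on day 2 of their first lactation.
2. Both groups will share one dissociation protocol, doublet exclusion and set of gates.
3. Each mouse will contribute one percentage. As an initial attempt at correction, we will report the induced mean minus the untreated mean, with a confidence interval.
4. Since dissociation destroys clone structure, one gland per mouse will be sectioned to count luminal clones per epithelial area and record labeled basal neighbors.

Comparable rates will be reported as most consistent with doxycycline-independent recombination. We will conclude that basal cells contribute only if induced mice clearly exceed the controls, luminal labeling during the pulse is excluded, and a separate tracing strategy agrees.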